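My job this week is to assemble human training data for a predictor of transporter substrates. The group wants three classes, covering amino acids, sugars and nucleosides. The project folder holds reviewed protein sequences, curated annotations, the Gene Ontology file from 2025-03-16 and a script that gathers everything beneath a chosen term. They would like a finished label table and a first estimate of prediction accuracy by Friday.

The script assumes that every is_a link is true. Curated evidence cannot guarantee that, because it only ties a protein to its own term. This release places glutamate-gated ion channels (GO:0004970) below amino acid transporters (GO:0015171), yet those channels bind glutamate and conduct inorganic ions.

Humans have 18 ionotropic glutamate receptor genes, so perhaps a tenth to a fifth of my amino acid class could be wrong. That is only an estimate, and I can count them once I have the list.

I will work in this order, spending most of my time on the second step.

1. I will print each root and its descendants alongside their definitions and directly annotated proteins.
2. I will read every populated term, asking whether the named substrate actually crosses the membrane. Where it does not, I will follow the parents upward to locate the bad link.
3. I will subtract each misplaced term and everything below it, starting with GO:0004970. I know of no equivalent fault for sugars or nucleosides, and if their terms all fit, they stay intact.
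4. I will collect proteins from direct annotations to the surviving terms, since an already propagated table could bring the receptors back. Anything with separate, valid transport support stays.
5. I will tally families, domains and other functions. GRIA1 and GRIN1 should be absent, and SLC7A5 should be present.

As a backup, I can standardize each feature representation, retain principal components covering 95% of the variance, and run an Isolation Forest. I will look up proteins flagged in at least half of the representations. Unusual but real transporters may be flagged, while a whole receptor family could cluster together and slip through.

Friday's accuracy will not validate the labels, because a model can readily learn a consistently mislabelled family. Any purely statistical exclusions must also stay within training folds, or I risk inflating the score.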